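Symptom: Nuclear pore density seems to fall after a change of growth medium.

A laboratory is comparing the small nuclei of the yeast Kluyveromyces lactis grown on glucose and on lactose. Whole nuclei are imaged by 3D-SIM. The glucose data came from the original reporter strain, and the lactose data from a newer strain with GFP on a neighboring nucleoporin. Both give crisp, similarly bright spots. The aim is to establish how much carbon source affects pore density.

Possible cause: The reporter changed with the medium. Tagged nucleoporins can yield reproducibly different counts despite similar brightness or a shared subcomplex. The drop alone establishes neither pore loss nor a bad tag. Evidence for this comes from fission yeast and one pipeline, with little replication, so measure the offset in your organism.

Remedy: The first three steps matter most.

1. Establish the newer strain's baseline on glucose over independent replicates, imaging the original strain beside it.
2. Repeat the medium comparison with one nucleoporin and fluorophore. Avoid basket proteins that are absent from many pores.
3. Include a glucose control in every experiment, and match cell cycle stages.
4. Record the brightest voxel, mask a spheroid 320 nm wide and 625 nm deep around it, and repeat down to 25% of the nucleus's maximum. Inspect the detections, adjust if needed, and lock the settings.
5. Fit a convex hull, dropping up to 10% of spots if this raises the fraction on the hull. Divide count by hull area. This is unreliable for lobed nuclei.
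6. Divide each density by the mean of its same-marker glucose control from that experiment. Report these ratios across replicates, and compare ratios when confirming with the other reporter.
7. For absolute estimates, analyze simulated nuclei with known pore numbers and your instrument's blur and noise, then divide counts by the fraction recovered. Expect to miss roughly 10–30% of randomly placed pores at 4–7 per square micrometer, and more with crowding or clustering. Name the marker, because its offset survives this correction.
8. Divide background-subtracted total nuclear fluorescence from unreconstructed images by surface area. If this holds steady while spot density falls, consider clustering.
9. To see whether the reporters detect the same pores, label both in different colors in one strain and match spots within 250 nm.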